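A plant microscopist would assume that unstained walls in a well-stained oat section lack xylan, the polysaccharide her antibody recognises. So would I, before today's reading. But alkali makes those same walls light up. The xylan is there throughout, probably screened by acetyl groups in some layers more than others.

I find a similar trap in biosensor work. A genuine partner can seem inert as a dimer, then bind once acid splits it, probably because the contact surface faces inward. Either way, a covered site passes for a missing one.

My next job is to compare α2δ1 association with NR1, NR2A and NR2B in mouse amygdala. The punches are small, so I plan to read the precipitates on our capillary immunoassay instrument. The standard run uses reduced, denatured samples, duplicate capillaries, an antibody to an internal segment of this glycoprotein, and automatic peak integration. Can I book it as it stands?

I too would be asking one site to speak for every version of a molecule, and versions with that site obscured would drop out. My three precipitates could differ as the oat layers do, and I would mistake a flat trace for a subunit that doesn't associate. The dimer cure is no help, as my samples are already dissociated.

On blots from periaqueductal gray, an internal antibody can show α2δ1 in the input and with NR2A while overlooking it with NR1 and NR2B. Sugars are only a suspected cause, so I can't rely on stripping them. Nor do I know that amygdala in capillaries behaves alike. Before booking, I'll validate α2 N-terminal and δ1 antibodies on the instrument, then run both on every precipitate, with input and IgG controls. Any subunit reproducibly above IgG with both goes on my partner list.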